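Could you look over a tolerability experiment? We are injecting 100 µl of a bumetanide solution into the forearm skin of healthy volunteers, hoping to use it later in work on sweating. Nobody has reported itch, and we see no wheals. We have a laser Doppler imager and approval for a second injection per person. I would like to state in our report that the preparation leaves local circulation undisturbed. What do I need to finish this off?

A report written now could call the preparation inert while it reddens or dilates several square centimetres of skin. Flare can occur without itch or wheal, through unfelt nociceptor activation or direct effects on vessels. Expect about 3 cm² from 100 µl of saline, and roughly twice that with 1 mg furosemide. Bumetanide needs its own measurement, especially as findings differ between laboratories.

1. Inject the preparation into one forearm and an equal volume of saline into the other. Test two doses if your approval allows.
2. Image about 25 cm² before injection and every minute for ten minutes afterwards. Score itch and wheal separately.
3. Set each site's threshold at its baseline pixel mean plus two standard deviations. Multiply the number of contiguous pixels above it around the injection by pixel area.
4. Calculate drug minus saline within each volunteer over time, and see whether the excess grows with dose. Use the spread of pilot differences to choose your sample size.

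Report that paired difference, and account for it in any later challenge. Before attributing an excess to bumetanide itself, test a pH-matched vehicle.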